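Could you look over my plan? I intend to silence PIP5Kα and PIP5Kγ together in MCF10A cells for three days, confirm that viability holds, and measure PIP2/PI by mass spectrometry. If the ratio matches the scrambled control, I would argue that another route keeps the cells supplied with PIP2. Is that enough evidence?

Not yet. This knockdown lowers measured PI despite good viability. My own suspicion is that each cell contains less, though sparser dishes could also explain it. Equal losses of PI and PIP2 per cell would leave your ratio flat.

Compare PI, corrected only against its internal standard, across at least three matched experiments. Trust the ratio only if the confidence interval rules out a fall that would alter your conclusion. Failing that, test an independent normalizer. If it is too noisy, call compensation undetermined and use 30-minute PIP5K inhibition, checking PI again.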